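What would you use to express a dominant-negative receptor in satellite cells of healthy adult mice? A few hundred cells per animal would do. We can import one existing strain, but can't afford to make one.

I'd import Pax7-CreERT2 (the Kardon line, which preserves Pax7 expression) and deliver a Cre-dependent AAV9 or MyoAAV carrying the receptor and a reporter.

- Pilot about 10^11 vector genomes per muscle, or 10^12 systemically to avoid needle injury. Keep the genome under 4.7 kb.
- Give tamoxifen at 75 mg/kg for five days, starting a week after virus, because Cre must act on the delivered vector.
- Check yield by flow two weeks later, confirm that signaling is blocked, and include reporter-only and Cre-negative controls, since fibers take up most of the virus and can show leak.

If you can import Pax7-CreERT2;Rosa26-LSL-tva as one stock, consider RCAS for inserts under about 2.5 kb. It favors dividing cells, but three daily tail-vein doses of concentrated virus after tamoxifen can label satellite cells without injury. Success varies between labs, so pilot whether you get a few hundred.

If the cells will later divide, use RCAS or a Cre-dependent lentivirus, which are less efficient in resting cells but won't dilute out.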